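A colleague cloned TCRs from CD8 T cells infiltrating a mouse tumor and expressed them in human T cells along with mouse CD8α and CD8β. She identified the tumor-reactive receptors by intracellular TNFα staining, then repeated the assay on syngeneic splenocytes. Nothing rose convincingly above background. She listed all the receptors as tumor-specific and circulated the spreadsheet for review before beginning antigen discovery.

Keeping the assay that found the hits is the natural first choice, but a negative TNFα result cannot clear these receptors. A self-reactive TCR can drive obvious degranulation against splenocytes while producing hardly any TNFα. Normal cells probably present less antigen, and granule release takes less stimulation than cytokine production.

She should repeat the counterscreen with CD107a as its primary readout. Each candidate and several irrelevant TCRs need medium, tumor and dye-labeled splenocyte wells, with both fresh and cultured splenocytes. Fluorescent anti-human CD107a goes in at the start, followed an hour later by brefeldin A and monensin. At five hours she should stain, including for TNFα, and analyze live, dye-negative human cells carrying mouse TCRβ and mouse CD8.

Each marker's background is the higher of the candidate in medium or irrelevant TCRs on matched targets. A reproducible excess of three negative-control standard deviations in either marker indicates self-reactivity. Only receptors negative for both, with working controls, should stay on her list, and only provisionally, since other tissues remain untested.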